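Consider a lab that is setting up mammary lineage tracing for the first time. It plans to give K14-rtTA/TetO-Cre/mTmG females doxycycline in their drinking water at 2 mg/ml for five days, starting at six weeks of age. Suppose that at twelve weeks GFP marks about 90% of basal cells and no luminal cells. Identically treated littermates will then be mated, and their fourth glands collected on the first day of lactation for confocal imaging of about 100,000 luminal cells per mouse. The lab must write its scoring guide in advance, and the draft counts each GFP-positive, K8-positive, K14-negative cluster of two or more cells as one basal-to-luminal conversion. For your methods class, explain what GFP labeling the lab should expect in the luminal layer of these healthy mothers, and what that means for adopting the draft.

In healthy adult glands, basal and luminal cells largely maintain their own lineages, including through pregnancy. You should therefore expect green myoepithelial cells around red luminal cells, with little or no true conversion. But when 100,000 cells are searched for something so rare, even infrequent artefacts could supply every positive.

Membrane GFP on thin myoepithelial processes can appear to outline luminal neighbours, although confocal stacks should resolve that. Lingering doxycycline is implausible so many weeks after withdrawal. Widespread luminal labeling during the pulse is excluded by the twelve-week result, although a few cells could have been missed.

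What that result cannot establish is that Cre stays off through pregnancy, because it comes from virgins. TetO-Cre can be expressed without doxycycline, and its leakiness in this colony during alveolar expansion is unmeasured. If one luminal cell recombined and divided, its descendants would be GFP-positive, K8-positive and K14-negative, exactly as the draft requires, without any basal ancestor. Requiring two cells offers little protection in a proliferating tissue, and better imaging cannot help because those cells really would be green and luminal.

The draft therefore treats a marker pattern as proof of ancestry. I would have the lab revise it to score “GFP-positive luminal clusters” and add one control: littermates of the same genotype that never receive doxycycline, mated, collected and scored blind at the same depth. Similar cluster frequencies per mouse would point to background recombination. An excess in treated mothers would identify candidate conversions, though rare luminal cells labeled during the pulse could also explain it.

I am confident that the luminal layer will be overwhelmingly GFP-negative, but much less sure that the count will be zero. Occasional clusters would be unsurprising, and the guide should not automatically call them conversions.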